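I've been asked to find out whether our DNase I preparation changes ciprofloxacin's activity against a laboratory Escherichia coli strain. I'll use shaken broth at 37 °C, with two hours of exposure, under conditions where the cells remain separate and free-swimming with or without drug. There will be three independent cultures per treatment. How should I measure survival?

Plating would count particles, and one treatment is capable of ungluing things. Where particles are groups, breaking them changes the reading without changing the amount of material. RNA-loaded magnetic beads, for instance, clump in water, probably through their RNA, so the same beads make fewer, larger particles. In staphylococcal biofilms, DNase can undo clumping and probably hide deaths behind a greater colony yield.

But there have to be aggregates to undo. My cells are already separate without the enzyme, so it has no extra colony founders to release.

Ordinary viable counts will do. I'll sample at the start and at two hours, wash off the drug, plate tenfold dilutions and compare log10 reductions with and without DNase.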